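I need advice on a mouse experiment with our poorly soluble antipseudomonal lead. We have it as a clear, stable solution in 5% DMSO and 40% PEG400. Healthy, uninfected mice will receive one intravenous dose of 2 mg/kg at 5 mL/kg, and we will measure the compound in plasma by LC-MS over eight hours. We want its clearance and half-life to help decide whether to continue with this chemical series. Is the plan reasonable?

Yes, go ahead with that formulation. DMSO and PEG400 cause trouble when an experiment asks whether a drug reduces bacterial burden, inflammation or gut leakage. They can improve those outcomes themselves, leaving less disease for the drug to act on. Your mice are uninfected and your only readout is plasma concentration, so there is no treatment benefit to conceal.

Prepare 0.4 mg/mL, which is 2 mg/kg divided by 5 mL/kg. Confirm the concentration, check that the compound stays dissolved on dilution into plasma, and inject slowly. Sample closely at first, starting at about five minutes, then spread the remaining samples across the eight hours within your approved blood volume limits. Use calibration standards made in plasma, and make the routine check that PEG does not suppress the analyte's signal.

Calculate clearance as dose divided by the area under the concentration curve extrapolated to infinity. Half-life is 0.693 divided by the terminal elimination rate constant. You need neither a new vehicle nor an infected pilot to answer this question.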